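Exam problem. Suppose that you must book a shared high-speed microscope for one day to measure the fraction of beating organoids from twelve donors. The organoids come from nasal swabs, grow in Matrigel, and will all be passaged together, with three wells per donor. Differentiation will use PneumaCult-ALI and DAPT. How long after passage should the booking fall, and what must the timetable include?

Model answer. Simply adding growth time to maturation time assumes that growth leaves the material physically ready. If maturation happens on an internal face, it probably also requires an open cavity, and extra waiting may not make up for the lack of one.

Nasal organoids carry their cilia inward and, in contrast to lung organoids, frequently end expansion solid. A timetable copied from lung work could deliver almost motionless cultures to the only session, with differences in hollowness mistaken for donor differences in ciliation.

Allow about ten days for expansion, then four for opening lumens in Advanced DMEM/F-12 with nothing but 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Refresh on day 12, and on day 14 confirm more and bigger lumens for each donor. Then start complete PneumaCult-ALI with 10 µM DAPT, feeding every two days. Beating should appear on days 20–24 and remain stable for roughly a fortnight, so book about day 24. Because other groups have had mixed outcomes, pilot this schedule against a direct switch before committing the booking.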